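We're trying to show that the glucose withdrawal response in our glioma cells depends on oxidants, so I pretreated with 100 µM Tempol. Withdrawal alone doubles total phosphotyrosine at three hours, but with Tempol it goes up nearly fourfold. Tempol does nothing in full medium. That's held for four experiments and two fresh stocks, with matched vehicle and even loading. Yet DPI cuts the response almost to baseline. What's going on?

My best bet is that hydrogen peroxide drives the response, and Tempol is giving you more of it. Tempol is a superoxide dismutase mimetic, so it converts superoxide into peroxide, which inhibits tyrosine phosphatases by oxidising their catalytic cysteine. In full medium there is little superoxide to convert and ample NADPH to clear the product. Without glucose, production rises while clearance falls. DPI acts upstream by stopping superoxide production, so both results fit oxidant dependence.

The quickest test is catalase. Run withdrawal with and without Tempol, each with and without ordinary catalase at 1,000 U/ml in the medium. Include full medium and heat-inactivated enzyme controls. If catalase removes both the original rise and the extra Tempol signal, both depend on peroxide, probably an extracellular pool, since the enzyme stays outside cells. A negative result leaves intracellular peroxide possible, so then try PEG-catalase at about 250 U/ml, preloaded for a few hours and kept present throughout. Catalase overexpression is the fallback if delivery is doubtful.

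Also add peroxide to cells in full medium to see whether it reproduces the rise. Titrate around 0.2 mM for a nontoxic effective dose, and confirm that your catalase blocks its effect.

The next possibility is that Tempol adds to the redox burden directly. Cells reduce it to its hydroxylamine, using reducing power that starved cells cannot readily replace. Catalase might partly rescue this too, so compare PEG-SOD or SOD overexpression. Similar enhancement would support dismutation, whereas enhancement only with Tempol, alongside a steeper fall in NADPH or reduced glutathione, would favour depletion. If you measure peroxide, use a probe such as HyPer7, as DCF is not specific for it.

For the paper, I'd make catalase and peroxide addition the main evidence, supported by 2 to 5 mM neutralised N-acetylcysteine. DPI inhibits many flavoproteins, including mitochondrial complex I, so naming an NADPH oxidase as the source would take a knockdown.

Keep pyruvate consistent between your media, because it both scavenges peroxide and feeds the cells. It is also worth adding a one-hour sample, since Tempol may be speeding up the same response, and you want to see the signal before any cells begin to die.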